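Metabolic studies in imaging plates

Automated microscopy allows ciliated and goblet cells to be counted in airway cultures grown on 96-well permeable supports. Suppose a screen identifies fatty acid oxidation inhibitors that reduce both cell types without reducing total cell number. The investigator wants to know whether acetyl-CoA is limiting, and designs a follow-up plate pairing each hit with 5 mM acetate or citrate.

Reserve wells for each supplement alone, and score them before ordering metabolite assays. At this dose, either can block airway differentiation despite pH adjustment, perhaps by feeding back on fatty acid oxidation. Every hit could then appear beyond rescue even with acetyl-CoA restored.

Use at least three independent cultures with matched pH and sodium. From mean log marker signals, calculate recovery as (combination − inhibitor)/(vehicle − inhibitor). Its approximate upper limit is (supplement alone − inhibitor)/(vehicle − inhibitor). A limit near zero makes the rescue uninformative. Repeat at a dose that spares differentiation, if one exists, and then verify replenishment.

On another plate, leave oxidation intact and inhibit SLC25A1 and ATP citrate lyase separately. Reduced ciliation in healthy cells is consistent with a cytosolic acetyl-CoA shortage. Accept a negative result only after confirming depletion, for example by histone acetylation staining, and trying knockdown or BMS-303141.

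Laboratories disagree about this blockade, and supplement suppression has little replication. Establish both responses on a pilot plate.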